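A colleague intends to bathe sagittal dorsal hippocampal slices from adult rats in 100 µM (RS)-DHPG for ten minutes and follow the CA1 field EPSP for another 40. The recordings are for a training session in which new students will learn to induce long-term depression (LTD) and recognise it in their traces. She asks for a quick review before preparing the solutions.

This concentration becomes a problem when the depression is taken as the most that the synapses can undergo. In sagittal dorsal slices it gives roughly half of that, and finding the maximum takes a concentration–response curve running to 3 mM.

Her students, however, only need to produce LTD and see it. A half-maximal depression is a clear, lasting fall in the field EPSP, and nothing in the session depends on where the ceiling lies. She should prepare 100 µM and run the session as planned.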